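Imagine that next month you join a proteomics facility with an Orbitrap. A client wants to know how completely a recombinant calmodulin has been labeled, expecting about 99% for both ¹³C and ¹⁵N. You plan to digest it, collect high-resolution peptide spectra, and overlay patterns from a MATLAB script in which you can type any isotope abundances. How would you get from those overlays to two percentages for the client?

Begin with a question whose answer you already know. What does one of those peptides weigh when every carbon and nitrogen is heavy? Take its ordinary monoisotopic mass, and add 1.0033548 daltons for every carbon and 0.9970349 for every nitrogen. With 80 carbons and 20 nitrogens, you add 100.2091 daltons. Now ask the script for 100% labeling and look at its lightest peak. Next, ask it for 99% and lay its centroids beside those from js-emass, a direct centroid calculator.

If both agree to well under 1 ppm, keep the script. If either misses by around 1 ppm or more, go over to js-emass and put it through the same hand calculation.

Why do I insist? Close to full enrichment, MATLAB's isotopicdist with altered abundances can be more than 5 ppm off for peptides, and more than 15 for whole proteins. Exactly why is unsettled. But the error is in the calculation, so it follows you to any instrument, and you could spend a week blaming an innocent Orbitrap.

You will be tempted just to widen the matching window. Remember that swapping heavy carbon for heavy nitrogen keeps the pattern's shape and only nudges its masses. At 5 ppm you have thrown away the nudge, and the wrong answer can win. At 2 ppm you still have a wide spread of answers.

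So match at 1 ppm. Step both enrichments by a tenth of a percentage point, and find the smallest root-mean-square intensity error. Lean on your large, bright peptides, and don't believe a minimum that sits on the border of the search.

This fit works for evenly labeled ubiquitin on an FT-ICR. How well it does on an Orbitrap is unproven, so start here, and confirm with a known standard that you really achieve 1 ppm. If you do, and your best peptides agree on a sharp minimum, give the client that pair. If not, give the client a range.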